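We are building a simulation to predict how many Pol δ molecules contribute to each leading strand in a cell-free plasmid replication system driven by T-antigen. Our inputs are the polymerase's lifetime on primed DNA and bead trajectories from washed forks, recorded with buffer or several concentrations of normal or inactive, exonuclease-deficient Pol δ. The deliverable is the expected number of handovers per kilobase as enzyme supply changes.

Estimate handovers from the fork trajectories, comparing buffer, active and inactive enzyme before assigning any exchange rate. Using the primed-DNA lifetime could inflate the count enormously, because T-antigen can extend residence from seconds to minutes. Treating inactive enzyme purely as a competitor also fails if it stabilizes the helicase, and can yield a negative exchange rate.

We will first extract speed v and mean uninterrupted run length L, omitting unresolved bins. We will then use v/L ≈ k₀(c) + k_ex·c, where c is inactive enzyme concentration, k₀(c) is spontaneous stopping and k_ex is the displacement constant. Equal lengthening by both enzymes will favor a falling k₀(c). Shortening below buffer will support displacement. Since these terms can offset each other, we will check stabilization in helicase-only unwinding and carry a range of k_ex values forward.

With v in kilobases per second, displacement contributes k_ex·c/v handovers per kilobase. Replacement after dissociation will be a separate event, constrained by total lengths across pauses. Pauses will not automatically count as handovers, and predictions will stay within the tested concentrations.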